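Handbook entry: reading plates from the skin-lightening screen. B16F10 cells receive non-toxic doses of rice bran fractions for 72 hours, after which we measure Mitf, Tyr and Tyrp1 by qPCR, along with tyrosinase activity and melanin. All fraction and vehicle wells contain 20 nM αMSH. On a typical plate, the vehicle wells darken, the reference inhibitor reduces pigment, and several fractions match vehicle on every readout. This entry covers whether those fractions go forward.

B16F10 cells grown alone lack keratinocyte signals such as αMSH, so substances that act by modifying those signals can look inactive.

1. Check what the wells received, because that false negative arises when αMSH is missing. Ours contain a fully stimulating dose, which suits an inhibitor screen, so no low-dose arm is needed.
2. Confirm that the reference inhibitor worked, since this shows that a decrease was detectable.
3. Compare each fraction with the stimulated vehicle and drop those that match it. They had a response to inhibit and left it unchanged.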